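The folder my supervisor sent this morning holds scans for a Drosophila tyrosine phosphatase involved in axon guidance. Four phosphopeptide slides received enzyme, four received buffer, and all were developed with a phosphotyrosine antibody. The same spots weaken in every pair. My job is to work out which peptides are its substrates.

Agreement across slides cannot settle this for me, since selective binding would obstruct the antibody just as consistently as hydrolysis would remove its epitope. I need a catalytically dead version at the same concentration. It might outscore the active enzyme, and there is too little evidence to predict that without running it. I also need anti-enzyme staining and urea-stripped slides, where returning phosphotyrosine signal would expose masking. Most of all, I want soluble peptides converting to product in an HPLC time course. Today's spreadsheet gets the heading "reduced antibody signal."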